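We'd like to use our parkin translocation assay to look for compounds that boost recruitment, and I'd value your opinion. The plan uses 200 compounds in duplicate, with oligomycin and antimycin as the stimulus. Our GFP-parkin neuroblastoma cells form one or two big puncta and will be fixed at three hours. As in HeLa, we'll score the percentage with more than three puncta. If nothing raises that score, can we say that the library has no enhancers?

Your score needs added material to appear as additional objects, in a system that collects it in one place. When newcomers join an existing group, the group grows and the number of groups stays put. Purified lentiviral vectors show how a group passes for an individual: they stick together, probably by envelope sugars, and light scattering reads each cluster as one oversized particle.

In your cells, even a strong responder falls below the cutoff. Extra parkin would probably just enlarge or brighten its puncta, so an empty hit list could conceal real enhancers. Counts are known to miss partial inhibition in such cells while still responding to the stimulus. That they would miss enhancement is my inference.

Before screening, replace the HeLa threshold with two measurements per cell: the combined area of all puncta, and their mean fluorescence relative to the rest of the cytoplasm. Titrate the stimulus and compare these with counts. Area and intensity should keep climbing after counts level off. Then screen at a stimulus that leaves both room to rise, and select hits on those two measures.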